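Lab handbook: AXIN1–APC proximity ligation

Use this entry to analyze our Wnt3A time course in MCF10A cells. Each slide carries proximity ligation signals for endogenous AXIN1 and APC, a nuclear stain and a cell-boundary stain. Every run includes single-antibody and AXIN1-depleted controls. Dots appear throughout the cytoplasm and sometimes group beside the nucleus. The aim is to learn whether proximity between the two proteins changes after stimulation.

1. Note the cell line, because it determines the controls. In the HEK293 family, adenoviral E1B-55k can crowd AXIN1 and APC into a perinuclear aggregate. Labs differ in how readily they see it, so check such cultures by co-staining. MCF10A is a mammary epithelial line with no E1B-55k, so proceed with routine counting.
2. Inspect the single-antibody and depleted controls. They show how much signal arises without the intended protein pair.
3. Choose one detection threshold per run and apply it with sample labels hidden, so that expectations cannot shape the time course.
4. Count dots through the full depth of at least 100 cells per condition, because a single plane misses signals. Where dots merge, record integrated intensity too.
5. Retain dots beside the nucleus, since their location gives no grounds for exclusion.
6. Compare each time point with its unstimulated control across independent runs, because cells on one slide are not independent replicates.
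7. Report the outcome as AXIN1–APC proximity, since a dot does not demonstrate an active destruction complex.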